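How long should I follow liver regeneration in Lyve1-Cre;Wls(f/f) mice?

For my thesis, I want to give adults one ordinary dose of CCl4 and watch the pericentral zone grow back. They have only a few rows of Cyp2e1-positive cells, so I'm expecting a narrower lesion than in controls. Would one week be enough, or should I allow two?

Expect no detectable lesion at all. Losing endothelial Wls beforehand protects mice from that dose, and the leftover Cyp2e1 staining is a misleading guide to necrosis. You would have no regrowth to watch.

Use uninduced Cdh5-CreERT2;Wls(f/f) mice with Cre-only littermates. Inject CCl4 first, then give tamoxifen intraperitoneally at 250 mg/kg for three days running. Add vehicle groups for both genotypes, since the deletion alters zonation by itself. Make sure that ALT/AST climbs similarly in both CCl4 groups on day 2, then collect livers on days 5, 7 and 15.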